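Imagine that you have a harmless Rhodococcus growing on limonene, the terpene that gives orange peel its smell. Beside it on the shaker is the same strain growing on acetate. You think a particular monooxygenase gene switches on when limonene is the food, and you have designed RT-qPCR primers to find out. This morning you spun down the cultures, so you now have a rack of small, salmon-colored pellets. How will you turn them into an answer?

Most of you will remember the mycolic acids and reach for steel beads. Unfortunately, whatever RNA you release that way is usually in pieces. Others will try a little lysozyme for fifteen minutes, get nothing and blame the enzyme.

But the enzyme works if you are generous. Write down forty milligrams per milliliter, thirty-seven degrees Celsius, one hour. Use a hundred microliters on ten milligrams of well-drained cells, and skip the detergent. Why so much? Perhaps negatively charged surface polymers soak up the positively charged protein, though that idea is untested.

Next, add the lysis buffer from a silica column kit and carry on through the column. You should get intact RNA nearly every time. Finish with TRIzol instead, and you should expect to lose that advantage. Remove DNA with DNase, and verify its removal with reactions lacking reverse transcriptase.

Experience with different kits is thin, so check your own preparation for two clear ribosomal bands. And if you are chasing a subtle or fleeting response, first compare against cells stabilized at harvest, because that warm hour could alter expression.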